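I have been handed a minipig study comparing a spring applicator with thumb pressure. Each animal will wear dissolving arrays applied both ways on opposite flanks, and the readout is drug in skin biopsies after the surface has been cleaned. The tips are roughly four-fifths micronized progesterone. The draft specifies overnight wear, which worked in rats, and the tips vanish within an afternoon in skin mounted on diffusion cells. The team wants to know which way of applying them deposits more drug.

Before comparing applicators, I need to know that the tips will stay behind at all. They are mostly a poorly soluble solid, and they must hydrate and part from the backing. Diffusion-cell skin sits on buffer and rat skin is thin. In a living minipig, release could take days. Overnight wear might leave both flanks nearly empty, and I would wrongly conclude that the applicator makes no difference.

So I will first try both application methods on live animals for 24, 48 and 72 hours under the final dressing. I will examine every removed array microscopically and assay the arrays, dressings, wipes and biopsies. I also want in vivo images of insertion, since shallow penetration would leave surviving tips too. Subtracting the residue from the load only gives me a ceiling on deposition.

For the comparison, I will take the shortest tolerated period at which tips have gone and the residue has stopped falling. Plasma drug persisting after removal would support a depot, although it cannot tell me which flank supplied it. Evidence on timing is sparse, so I cannot assume that two days will suffice.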